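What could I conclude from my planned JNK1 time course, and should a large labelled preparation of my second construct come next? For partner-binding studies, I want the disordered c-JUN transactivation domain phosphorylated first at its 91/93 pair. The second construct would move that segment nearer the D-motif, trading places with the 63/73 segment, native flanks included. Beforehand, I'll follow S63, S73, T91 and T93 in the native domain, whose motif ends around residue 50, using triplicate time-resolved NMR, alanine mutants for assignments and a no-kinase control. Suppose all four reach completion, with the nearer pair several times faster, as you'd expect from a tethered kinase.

The nearer sites, 63 and 73, are both serines, while the farther sites, 91 and 93, are both threonines. Distance from the D-motif therefore changes together with the acceptor residue. The pairs also differ in their flanking sequences and spacing, with the threonines close enough that a phosphate on one could affect recognition of the other.

The time course itself is well supported. Alanine mutants secure the assignments, triplicates establish reproducibility, and the no-kinase sample exposes spectral changes unrelated to phosphorylation. Completion at all four sites excludes a permanently inaccessible pair. It would be sound to conclude that JNK1 modifies all four and prefers 63/73 several-fold in the native domain.

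None of those controls shows why. Tethering could favour the nearer pair by raising its local concentration, but the four sites need not be equally good substrates. Many serine/threonine kinases discriminate between the two acceptors, and neighbouring residues can readily alter rates several-fold. Nor is closer necessarily better, since the chain must span the distance from the docking groove to the active site. A purely positional preference and a purely local one could produce the same curves.

Those explanations predict opposite results for the second construct. Because each segment moves with its own acceptors and flanks, any intrinsic preference moves too. If position dominates, 91/93 will lead. If local sequence dominates, 63/73 will still lead from farther away. If both contribute, the rates may converge and yield mixed phosphoforms, which would be poor material for partner binding. The native experiment cannot distinguish these outcomes, so a large labelled preparation would rest on an untested assumption.

Make only enough of the swapped construct for one small NMR time course first. If there is an interval when 91/93 is largely phosphorylated and 63/73 is mostly unmodified, scale up and quench at that time. If there is none, abandon the swap and obtain selective 91/93 phosphorylation with an S63A/S73A domain, accepting that it cannot report on later serine phosphorylation.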